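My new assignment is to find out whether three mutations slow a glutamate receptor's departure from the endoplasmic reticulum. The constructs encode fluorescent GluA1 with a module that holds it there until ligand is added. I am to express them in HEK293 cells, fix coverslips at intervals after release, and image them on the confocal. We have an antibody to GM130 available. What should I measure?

Most people would start with Golgi colocalization, looking for a weaker or later rise in the mutants. That depends on normal cargo collecting in the Golgi where I can see it.

I remember that this can fail for the NMDA receptor GluN1/GluN2A. In HEK293 cells it reaches the surface within about an hour with no detectable Golgi buildup, although labs disagree and anyone using it should check their own wild type. For that receptor I would default to surface staining.

My cargo, though, is GluA1. This AMPA receptor subunit visibly collects in the Golgi after synchronized release, so colocalization tracks the very step I have been asked about.

I'll fix wild type and mutants before release and at matched times afterward, stain GM130, and draw the Golgi mask from that channel alone. For each cell, I'll divide mean receptor intensity inside the mask by that outside. Untreated cells will supply the baseline, and I'll repeat across independent transfections. I'm going ahead with colocalization and comparing each mutant's enrichment curve with wild type's.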